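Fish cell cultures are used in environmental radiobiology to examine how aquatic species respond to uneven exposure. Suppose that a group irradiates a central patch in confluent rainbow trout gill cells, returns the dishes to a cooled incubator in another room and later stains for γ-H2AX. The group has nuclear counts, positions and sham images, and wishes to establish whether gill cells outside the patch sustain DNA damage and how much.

Repeat the exposure with dishes left motionless at their normal culture temperature until fixation, without replacing the medium. Confluent cells can apparently propagate damage signals by producing fresh messengers along the way. Movement likely disperses these into the overlying liquid, reducing damage even millimetres away. A weak result from carried cultures could thus be mistaken for an insensitive species, and unirradiated shams would give no warning.

This expectation rests on sparse endothelial evidence and may not hold for trout. Test it by including carried dishes, fixed at the same time, with shams for both treatments.

Use radiosensitive film beneath each dish to set the patch edge at two thirds of maximum intensity, and verify that its lowest detectable dose leaves cells unaffected. At each distance, subtract the sham percentage from 100 × positive nuclei / total nuclei, confirming positives at high magnification. Stationary excess minus carried excess, within a band specified beforehand, estimates the loss. Then vary dose and fixation time. Pending that check, present the original counts as likely to be low.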